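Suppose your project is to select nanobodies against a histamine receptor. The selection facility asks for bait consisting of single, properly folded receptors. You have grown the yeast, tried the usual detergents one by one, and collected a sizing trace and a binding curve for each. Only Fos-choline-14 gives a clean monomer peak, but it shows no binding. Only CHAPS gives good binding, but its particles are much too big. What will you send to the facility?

Such results arise because Fos-choline-14 disperses membranes harshly, while CHAPS probably leaves receptors clustered with lipid. So use both. Extract in 0.25% Fos-choline-14 with 0.1% CHAPS, and purify in 0.1% each. You will want to withdraw the harsh one, but keep its weight at least equal, because plentiful CHAPS makes your bait oligomeric again. Fos-choline-14 furnishes the micelles, letting CHAPS protect binding at a fifth of its own critical micelle concentration. We know this only for melatonin receptor MT1, so confirm that your monomer fraction binds before shipping it.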